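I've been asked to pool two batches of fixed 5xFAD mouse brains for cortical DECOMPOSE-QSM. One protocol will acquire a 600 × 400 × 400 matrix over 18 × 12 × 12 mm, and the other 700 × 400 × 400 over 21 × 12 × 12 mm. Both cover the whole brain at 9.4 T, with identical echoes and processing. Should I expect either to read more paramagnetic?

Different grids are feeding a fit that separates opposing sources. That can tilt the answer when one grid resolves small objects less well. In this cortex, moving from 30 to 90 µm raises the paramagnetic mean and lowers diamagnetic magnitude, imitating extra iron, probably through plaque dilution and undersampled fields.

That requires unequal voxels, however. Here 18 mm over 600, 21 mm over 700 and 12 mm over 400 all give 30 µm. The larger matrix just covers more space, and plaques are sampled equally finely. I expect no offset from the grids, and will process and pool the batches as planned.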